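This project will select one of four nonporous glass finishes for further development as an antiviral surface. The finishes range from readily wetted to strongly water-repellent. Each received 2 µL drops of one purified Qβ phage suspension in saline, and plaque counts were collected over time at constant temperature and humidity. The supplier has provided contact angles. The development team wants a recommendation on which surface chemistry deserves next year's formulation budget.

Selection will rest on survival at matched infectious units per wetted area. Ranking the existing curves could reward a finish merely for spreading the drop, since sparse deposits become undetectable sooner.

We will first confirm the contact angles with saline and estimate footprints as πr², where r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)]. Volumes in microliters give radii in millimeters. Dose divided by footprint gives density. Because each finish currently has only one density, these data cannot separate density from chemistry.

We will therefore rerun every finish at a common density, several logs above detection, and at one tenth of it. Concentrations will equal target density × footprint / volume. Doses and drying times will be reported, as neither will be matched.

Curved fits of log titer against log time, excluding zero, will give times to a shared detection limit, with confidence intervals. We will plot these against density on logarithmic axes and favor a finish that lies clearly below the others. If all share one curve, we will recommend none on chemical grounds.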